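Dear colleague,

An embryologist would naturally assume that mounting a brain section on glass keeps its cells in position. But macrophages lining the fluid cavities have nothing around them for support. They shift during preparation and staining, so the lining seems sparsely populated and cells that were attached seem to float.

People who print gene-delivery vectors as tiny dried islands expect rinsing to make the array cleaner. It can instead put the wrong construct on neighbouring islands, possibly by washing vector or cells across. In each case, the final picture is read as though handling in liquid had left everything where it began. That brings me to your proposal.

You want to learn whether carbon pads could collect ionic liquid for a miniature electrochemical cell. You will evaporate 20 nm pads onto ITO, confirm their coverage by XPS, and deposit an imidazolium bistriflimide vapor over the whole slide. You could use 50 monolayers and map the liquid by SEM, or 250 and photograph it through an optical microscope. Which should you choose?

Your map also presumes that a lightly bound deposit keeps its place when liquid arrives. The pads are your macrophages or printed islands. If they peel back, parts of each supposed pad will be ITO, and you will probably underrate carbon's preference for the liquid. Unlike the array makers, you cannot omit the wet step, so you must limit it.

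Take the first route. An ionic liquid can creep under evaporated carbon and lift it, whatever XPS showed earlier. Your coating opens by about 200 monolayers with bistriflimides, and by 100 with one triflate. Even 50 needs confirming, so examine gaps and pinholes at 20,000–100,000× for ITO grains and retracted carbon. Leave out pad edges, use a separate bare slide for comparison, and draw conclusions about wetting only at doses that the pads withstand.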